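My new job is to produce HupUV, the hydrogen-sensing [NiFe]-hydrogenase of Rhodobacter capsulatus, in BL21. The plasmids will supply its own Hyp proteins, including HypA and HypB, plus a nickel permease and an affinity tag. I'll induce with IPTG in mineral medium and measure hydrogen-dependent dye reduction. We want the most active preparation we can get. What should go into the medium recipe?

I have a metal concentration to choose and only relatives to go by. Requirements can differ widely between similar production systems, and having an importer doesn't guarantee that a small dose will do.

My instinct is to trust the permease and use 1 µM nickel. That suits the Cupriavidus soluble hydrogenase in M9 autoinduction, where 25–100 µM harms a permease strain. But the IPTG-induced Cupriavidus regulatory enzyme can keep improving up to 100 µM despite a permease. Mine resembles the latter, so I might underfeed it and call it a naturally sluggish sensor.

Resemblance is only a hint, though. The reports disagree, and whether enzyme, medium or induction is responsible remains unknown. I'll leave the nickel line blank until I've run triplicate cultures at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. I'll log growth and activity per milligram, then write in the first dose that reaches the peak.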